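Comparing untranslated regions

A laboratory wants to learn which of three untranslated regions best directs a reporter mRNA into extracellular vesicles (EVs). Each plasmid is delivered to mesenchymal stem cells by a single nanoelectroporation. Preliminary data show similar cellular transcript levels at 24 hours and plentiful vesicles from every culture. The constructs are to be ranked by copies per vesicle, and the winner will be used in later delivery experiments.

A fair ranking requires knowing when each construct is exported. Although packaging might seem to require a long delay, EV mRNA can reach its maximum together with cellular mRNA, at roughly 8 hours. It can then decline steeply while the cells remain rich in transcript and secretion climbs to its own maximum near 12 hours. A sample covering hours 16 to 24 may therefore rank constructs on what remains after most loading has ended.

For each construct, take off all the medium at 4-hour intervals through 32 hours, replacing it each time and keeping the first fraction. Run untreated and buffer-porated cultures alongside. Purify small EVs by size exclusion and count them to obtain N. Quantify DNase-treated RNA against synthetic mRNA standards to obtain copies, M, with reactions lacking reverse transcriptase to reveal plasmid.

Calculate ΣM and ΣM/ΣN at successive endpoints. Close the window when new fractions contribute mainly particles, taking 0–16 hours as a first guess. Rank the constructs over a common window covering their loading peaks. The quoted timings have a narrow experimental basis and may shift with cargo.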